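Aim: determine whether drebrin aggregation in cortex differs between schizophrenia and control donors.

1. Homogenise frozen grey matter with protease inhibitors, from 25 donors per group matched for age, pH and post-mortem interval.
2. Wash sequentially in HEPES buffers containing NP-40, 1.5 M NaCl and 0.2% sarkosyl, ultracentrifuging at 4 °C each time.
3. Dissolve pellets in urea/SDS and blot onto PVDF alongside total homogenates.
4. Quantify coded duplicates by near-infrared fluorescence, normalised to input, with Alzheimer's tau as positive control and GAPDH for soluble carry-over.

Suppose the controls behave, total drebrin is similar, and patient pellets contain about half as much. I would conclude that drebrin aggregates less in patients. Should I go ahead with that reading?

The measurement is the share of drebrin that still sediments after three washes, so its meaning depends on what else survives them. Unequal degradation is a possible concern because drebrin is sensitive to calpain, but matched pH and post-mortem interval, protease inhibitors and similar totals make it an unlikely explanation for a twofold difference. Normalising to input deals with expression, and GAPDH makes trapped cytosol unlikely.

The more serious issue is that normal drebrin binds filamentous actin in dendritic spines, next to the postsynaptic density. These assemblies resist nonionic detergent, and the core of the density can withstand sarkosyl well above 0.2%. High salt should release some drebrin, but cold, mild washes cannot be assumed to remove it all. If true aggregates are scarce, even a small surviving fraction of normally bound protein could dominate the pellet.

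Neither control would reveal this. Tau shows that robust fibrils are recovered, and GAPDH shows that soluble protein is removed, but neither tests whether native synaptic structures have dissolved. The distinction matters here because schizophrenia is associated with fewer cortical spines. Less spine cytoskeleton, or a shift of drebrin off actin, could halve the pellet signal without any change in aggregation. Similar total drebrin does not exclude this, since the protein may simply be distributed differently.

There is therefore a substantial risk that the aggregation reading is wrong, although the solubility difference itself would be fairly secure. Report the result as less detergent-insoluble drebrin in patients, and add one check by probing the same pellets for actin and PSD-95. If these are retained and fall along with drebrin, altered synaptic or cytoskeletal material is the likelier explanation. If they are essentially absent, reduced aggregation becomes more credible, whereas retained but unchanged markers would still leave weaker actin binding as an alternative.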